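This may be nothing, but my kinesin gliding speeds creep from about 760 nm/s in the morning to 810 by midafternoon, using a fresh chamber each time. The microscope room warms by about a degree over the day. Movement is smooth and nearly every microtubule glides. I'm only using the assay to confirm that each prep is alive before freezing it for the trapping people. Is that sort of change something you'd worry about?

No, that wouldn't worry me. Kinesin speeds up by roughly 5 to 10% per degree Celsius around room temperature, so your rise of about 7% is in line with the warming, especially as the stage may warm a little more than the room. Both speeds are healthy for kinesin-1, and smooth movement with nearly every microtubule gliding is just what you want to see.

Go ahead and freeze the preps. Write the temperature near the stage beside each speed, so that nobody mistakes an afternoon measurement for a better batch. I'd only hold one back if many microtubules were stuck or moving jerkily, or if it ran well below your usual range at a similar temperature.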